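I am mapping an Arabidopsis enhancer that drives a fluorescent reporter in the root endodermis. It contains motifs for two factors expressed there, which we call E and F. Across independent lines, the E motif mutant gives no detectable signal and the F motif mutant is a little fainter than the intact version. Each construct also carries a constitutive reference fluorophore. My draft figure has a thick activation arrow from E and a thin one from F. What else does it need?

It needs a fourth construct, with both motifs disrupted, before either arrow is justified. Suppose F can silence the enhancer and E normally prevents that. Losing the E motif would unleash F, while losing the F motif would do little. Those roots would look just like yours, and a slight dip does not exclude repression.

1. Combine the existing mutations, checking them against overlapping predicted or footprinted sites.
2. Grow and image independent lines of all four constructs together. Divide endodermal signal by the reference. Scaling each root to its own brightest point would conceal changes in level.
3. Work out F mutant minus intact, and double minus E mutant.

If fluorescence clearly returns in the double while the first difference stays around or just below zero, replace your arrows. Draw a bar from F to the enhancer and another from E onto that bar. E could still have an activating role too. If the double is dark, an E arrow is reasonable but provisional, since other repressors remain untested. Label the diagram with motif names unless the binding proteins are independently established.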